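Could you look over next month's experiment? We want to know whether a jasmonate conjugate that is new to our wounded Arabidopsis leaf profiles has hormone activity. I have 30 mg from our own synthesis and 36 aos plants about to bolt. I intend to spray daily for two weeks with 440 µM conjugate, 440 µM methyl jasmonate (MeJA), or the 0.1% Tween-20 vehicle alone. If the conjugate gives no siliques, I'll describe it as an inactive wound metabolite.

That description could bury a real hormone. Even JA-Ile, the known active conjugate, gives essentially no siliques when homemade material is sprayed on aos, although the flowers contain it and its metabolites. MeJA rescues reliably, so its success won't warn you.

Divide your plants into four groups and give the fourth 440 µM JA-Ile, sprayed in the same vehicle on the same days as your candidate. Keep the volatile MeJA treatment in another chamber. If the candidate fails, write "inconclusive" in place of "inactive" unless JA-Ile reproducibly restores fertility.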